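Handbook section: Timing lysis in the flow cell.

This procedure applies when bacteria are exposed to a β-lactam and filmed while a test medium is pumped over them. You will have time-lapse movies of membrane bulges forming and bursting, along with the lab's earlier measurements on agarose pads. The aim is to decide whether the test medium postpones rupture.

1. Run a control that omits only the test additive, matching device, drug, pump rate and medium switch. Pads cannot serve, because slow flow alone can prolong bulge life.
2. Log a bulge as detached once it separates or moves independently. Growth drives rupture, and freed bulges stop growing.
3. Give the fraction detached per condition, plus lifetimes including and excluding them. Detachment competes with rupture, so merely deleting these bulges preferentially removes long survivors.
4. Inspect long radius traces for plateaus after separation. How much of the delay comes from detachment remains unsettled.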